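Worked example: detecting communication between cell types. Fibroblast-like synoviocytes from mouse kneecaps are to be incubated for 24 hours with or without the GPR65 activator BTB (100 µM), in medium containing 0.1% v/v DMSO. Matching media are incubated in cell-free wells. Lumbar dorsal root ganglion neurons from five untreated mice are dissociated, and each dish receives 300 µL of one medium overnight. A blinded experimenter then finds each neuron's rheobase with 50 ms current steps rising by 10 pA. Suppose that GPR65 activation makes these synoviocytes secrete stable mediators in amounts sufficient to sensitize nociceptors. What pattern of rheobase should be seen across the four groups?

Conditioned medium carries whatever one cell type has released to another, without the two ever touching. Rheobase is the smallest current step that evokes an action potential, so a sensitized neuron has a lower value. The medium also carries leftover drug, and the cell-free incubations reveal whether that acts on the neurons directly.

Could the DMSO shift excitability, either on reaching the neurons or by altering secretion? At 0.1% it is generally well tolerated, and it is present equally in all four media. Both sets of synoviocytes and all the neurons share any small effect, so it cannot explain a difference that depends on BTB.

Rheobase should therefore be lowest in neurons given medium from BTB-treated synoviocytes. The other three groups, given medium from vehicle-treated synoviocytes, cell-free BTB medium or cell-free vehicle medium, should have higher and broadly similar values. Individual neurons will overlap, but across the five mice the drop should require both synoviocytes and BTB, as expected for a signal passed from one cell type to the other.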